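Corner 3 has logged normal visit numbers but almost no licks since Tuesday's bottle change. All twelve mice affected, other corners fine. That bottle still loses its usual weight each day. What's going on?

Most likely the mice are drinking but the lick sensor isn't registering it, since water use is unchanged. Check these in order:

- The spout may be seated badly or missing its sensor contact. Reseat it, and clean and dry the contact.
- The sensor lead may have been pulled loose, so reconnect it.
- The replacement cap or spout may be a different type. Swap bottles with a good corner and see whether the fault follows.

After each step, touch the spout with a damp finger while watching the live counter. If it counts properly from the outset, look for wet bedding, since a leaking, unreachable spout could also lose weight. If it never counts, replace the sensor. Treat that corner's licks since Tuesday as missing, including in any low-drinking alerts.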